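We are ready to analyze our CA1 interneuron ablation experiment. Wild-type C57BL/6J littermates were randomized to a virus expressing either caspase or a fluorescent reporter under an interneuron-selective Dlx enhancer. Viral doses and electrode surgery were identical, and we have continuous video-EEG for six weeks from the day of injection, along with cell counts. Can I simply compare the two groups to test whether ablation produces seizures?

Yes. That comparison misleads when only the ablated animals carry a driver allele. Vgat-FlpO heterozygotes, for instance, can seize after injection and implantation without ablation, so they need unablated carrier controls and a pre-ablation baseline. Your mice are all wild type, with targeting supplied by the virus, so genotype does not differ between groups, and the reporter group accounts for surgery.

Calculate seizures per recorded day for each mouse, then report the difference between groups week by week with confidence intervals. Use your cell counts to confirm that the ablation worked.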